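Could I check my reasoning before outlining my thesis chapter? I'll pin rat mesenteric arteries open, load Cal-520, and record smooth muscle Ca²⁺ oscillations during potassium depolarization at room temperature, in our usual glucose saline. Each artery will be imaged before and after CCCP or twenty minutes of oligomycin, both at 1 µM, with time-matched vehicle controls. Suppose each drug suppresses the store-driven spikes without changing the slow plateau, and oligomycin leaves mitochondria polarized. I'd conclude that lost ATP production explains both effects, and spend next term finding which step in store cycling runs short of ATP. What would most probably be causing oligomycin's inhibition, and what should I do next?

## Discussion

Do matching effects imply a shared cause? Not necessarily. Both drugs stop mitochondrial ATP synthesis, but they push membrane potential in opposite directions. CCCP collapses it and weakens mitochondrial calcium uptake. That alone can suppress IP3 receptor release by letting calcium build up near the channels.

Would oligomycin actually starve these cells? I doubt it. Vascular smooth muscle has strong glycolysis. Glucose is present, and room temperature lowers demand. The unchanged plateau also suggests that calcium entry and clearance still work. I can't exclude a local ATP shortage, but nothing here demonstrates one.

Could it be rundown or bleaching? The vehicle controls cover both. What about direct inhibition of the sodium pump? That generally needs more oligomycin, and I'd expect the plateau to shift.

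What else follows from blocking ATP synthase? Protons lose their main route back into the matrix. The mitochondria stay polarized and often hyperpolarize. Electron carriers become more reduced, which favours superoxide and then peroxide production. IP3 receptors and SERCA both carry sensitive thiols. Mild oxidation can enhance release, but sustained oxidation can disrupt store cycling. Twenty minutes seems long enough. So preserved polarization doesn't single out ATP. It is also the condition that favours oxidant production.

Which reading do I favour? I think oligomycin most probably suppresses the spikes through mitochondrial reactive oxygen species, while CCCP acts through depolarization. I'm only moderately confident of that mechanism, since results on oligomycin's oxidant effect differ between labs. I'm much surer that the ATP conclusion is premature.

What should come next? I'd repeat both treatments after pretreatment with a mitochondrial antioxidant such as MitoTEMPO, including an antioxidant-only control. I expect it to protect the spikes from oligomycin but not from CCCP. Rescue with the synthase still blocked would argue strongly against ATP shortage. If rescue fails, measure cytosolic ATP before giving next term to that idea.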